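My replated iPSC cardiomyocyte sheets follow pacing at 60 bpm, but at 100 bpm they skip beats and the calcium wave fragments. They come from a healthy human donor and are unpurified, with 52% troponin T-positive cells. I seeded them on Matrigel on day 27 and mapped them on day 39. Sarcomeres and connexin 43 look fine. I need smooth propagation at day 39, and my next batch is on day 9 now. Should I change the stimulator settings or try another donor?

Change the replating day first. Unpurified cardiomyocytes can become much worse at rebuilding a connected sheet at around day 20, so dissociation on day 27 is the leading suspect. Good staining does not exclude poor connectivity, and a stronger stimulus will not join separated clusters.

1. Replate the new batch on day 15, or within days 12-18, once it beats in coordination. Leave some wells untouched.
2. Dissociate with about 5 minutes of TrypLE at 37°C, and plate on Matrigel in RPMI/B27 plus 10 µM Y-27632.
3. Keep the sheets there until day 39. Those 24 days exceed the 10 needed before mapping and preserve your target age.
4. Repeat both pacing rates, requiring 1:1 capture and intact fronts. Look for connected pathways in the amplitude map, and compare velocity and maximum capture rate with the untouched wells.

The mechanism is unknown and the evidence covers few lines. To confirm the diagnosis, replate spare wells on days 14, 18 and 24 and map them together on day 39.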